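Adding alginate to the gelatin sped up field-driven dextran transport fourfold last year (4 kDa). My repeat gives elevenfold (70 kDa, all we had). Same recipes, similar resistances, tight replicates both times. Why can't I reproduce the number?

Most likely because you changed the dextran. The enhancement depends on the probe as well as the gel, so fourfold at 4 kDa and elevenfold at 70 kDa can both be right.

My first bet is that size acts differently in your two gels. The hydrodynamic radii are roughly 1.4 and 6 nm. Crosslinked gelatin can hold the larger probe back, while with an anionic polymer it can even outrun the small one, perhaps because the network is more open and it keeps to the wider, faster pores. Both effects raise the ratio. This doesn't hold in every gel, so check it for alginate with the side-by-side run below.

Next is diffusion, since 4 kDa dextran diffuses about four times faster in water, and the gap widens in a gel. If you measured penetration depth or total delivery, that inflates the small probe's gelatin baseline and shrinks the ratio. Measuring band centre velocity, or fitting drift and diffusion separately, removes the effect.

Labelling could also contribute, since FITC is negative and pulls against the electro-osmotic flow, and substitution varies between stocks. That matters most in plain gelatin, where flow is weak without alginate's fixed negative charge. A nearly neutral label, such as Texas Red, minimises it.

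Start by comparing absolute values from both years, looking for a lower gelatin baseline and a steady or higher alginate value. Then reanalyse both sets of images for drift alone. If the ratios converge, diffusion explains it.

To settle it, order 4 kDa dextran with last year's label and run both sizes in both gels, cast on the same day, with at least three gels each and matched field-off controls. Keep pH, temperature and run time the same. If 70 kDa spreads much faster with alginate even without a field, sieving is involved.

If 4 kDa gives about fourfold again, you have reproduced the result and can report the enhancement for each probe, as dextran transport rather than fluid velocity. If it also gives elevenfold, check the alginate lot and gelatin type. Types A and B carry different charges at neutral pH, and similar resistances won't reveal that because the buffer carries most of the current.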